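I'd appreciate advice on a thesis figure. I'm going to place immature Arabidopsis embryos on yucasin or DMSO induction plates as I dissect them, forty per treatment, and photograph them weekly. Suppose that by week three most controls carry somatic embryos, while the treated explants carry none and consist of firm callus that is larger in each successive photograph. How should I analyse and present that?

Callus that keeps enlarging through scoring is the telling detail, because it means your treated explants are alive. Direct plating on yucasin can kill immature embryos, and a zero is inconclusive when the tissue is dead or its survival unknown. Your photographs would rule that out, so you would have no reason to repeat with a drug-free first day.

Go ahead with the ordinary comparison. Plot the fraction of explants forming embryos on each plate, put the photograph series beside it, and state that yucasin reduced somatic embryo formation relative to the matched control.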